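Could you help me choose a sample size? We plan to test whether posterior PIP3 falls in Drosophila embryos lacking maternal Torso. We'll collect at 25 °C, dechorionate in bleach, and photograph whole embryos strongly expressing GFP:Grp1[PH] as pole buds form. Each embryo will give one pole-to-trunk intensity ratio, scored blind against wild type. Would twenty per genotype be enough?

That depends on what the ratio measures, and yours assumes that an abundant probe lets go when its target dwindles. Such a probe can have other reasons to stay put, and these account for more of the image as the real signal falls.

Strongly expressed GFP:Grp1[PH] remains bright at both poles without Torso, and can even spread. It may bind other lipids when PIP3 is scarce, though that is untested. Your mutants could therefore score as high as wild type, or higher, and extra embryos would only make the wrong answer more precise.

Change the measurement before fixing the number. Add a histone marker, glue embryos posterior end down, and take 20 µm stacks in 1 µm steps every 30 seconds. Align the movies on cycle 10 metaphase, keeping the preceding 300 seconds. Divide mean membrane by mean cytoplasmic intensity in each bud, then average the buds, since the embryo is your replicate. Estimate your sample size from a pilot of those values. Plot the full time course, but prespecify metaphase for a Mann–Whitney test: on limited evidence, the mutant decrease shows then, and not 150 seconds earlier.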